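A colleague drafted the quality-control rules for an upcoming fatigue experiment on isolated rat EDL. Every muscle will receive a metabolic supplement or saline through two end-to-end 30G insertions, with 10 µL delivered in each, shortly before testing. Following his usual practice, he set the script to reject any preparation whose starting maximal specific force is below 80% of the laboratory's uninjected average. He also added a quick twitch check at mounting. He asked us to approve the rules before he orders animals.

The cutoff needs changing, because it would probably reject most correctly prepared muscles. It leaves room for the few percent of tissue that the needle's cross-section occupies, but two lengthwise insertions remove closer to 30% of maximal specific force. A typical saline muscle would start near 70% of the uninjected average and fail. Those that passed might be unusually strong or incompletely injected.

We recommend these revisions.

First, establish the right reference. Prepare untreated, needle-only and saline muscles with identical handling times. Use 0.7 times the uninjected mean for planning, then switch to the measured saline mean. The factor is only loosely established and may differ with his needle path.

Second, check where the loss comes from. Untreated muscles should reach the historical average, which verifies the dissection and rig. Needle-only and saline muscles should be similar, since 20 µL of saline ordinarily adds no detectable harm. A much lower saline value calls for a look at the solution and volume.

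Third, rebuild the cutoff before the main experiment. His customary rule becomes 0.8 × 0.7, or about 0.56 of the uninjected mean, pending the pilot's mean and spread. Tolerated solutions can bring force close to that line, so the script should flag low muscles for review and report any exclusions by group. Any weakening by the supplement must be judged against saline.

Fourth, replace the twitch check with a tetanus at 100–200 Hz. Low-frequency responses can miss this injury.

Fifth, specify the number, length and direction of insertions. If he wants higher starting forces, he should try less needle travel before less fluid.

Finally, express fatigue relative to each muscle's own post-injection baseline, and compare supplement with saline. Absolute specific force belongs in the report too, because a muscle can hold a larger fraction of its force and still be weaker than an uninjected one.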